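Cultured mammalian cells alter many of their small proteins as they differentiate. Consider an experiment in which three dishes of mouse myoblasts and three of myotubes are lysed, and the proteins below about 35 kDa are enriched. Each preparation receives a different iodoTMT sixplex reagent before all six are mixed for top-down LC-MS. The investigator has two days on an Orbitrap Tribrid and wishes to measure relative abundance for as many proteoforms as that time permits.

The most important design choice is to separate identification from quantification. A peptide supplies both in one stepped HCD spectrum, but an intact proteoform tends to retain its reporters at energies that produce informative backbone fragments. At 30/40/50%, only around a quarter of cysteine-containing identifications may show every channel. The shortfall is easily overlooked because the surviving ratios can be accurate.

The instrument should therefore record two MS2 spectra for each precursor. CID at a normalized energy of 25% establishes the sequence, and HCD at 80% liberates the reporters. Identifications decline by nearly a third, yet the number quantified can approach twice its former value.

The expected yield is given by:

quantified count = identifications × cysteine-containing fraction × reporter completeness

Completeness is about 0.25–0.3 for a stepped scan and still only about 0.6 for the pair. If paired scans identified 1,000 proteoforms and half contained cysteine, about 300 would be quantified. The cysteine fraction should come from actual identifications, because short proteoforms contain cysteine less often than the proteome as a whole.

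Acquisition should begin with a 2 m/z isolation window, which balances signal against interference. FAIMS with stepped compensation voltages substantially increases the yield and lessens ratio compression, with more negative voltages selecting smaller species.

During processing, reporter intensities are combined across all scans, identified or not, that share a deconvolved precursor mass within 10 ppm and 30 seconds. FLASHDeconv performs this operation. Only proteoforms containing cysteine and showing six reporters are retained, as reporters on other species suggest co-isolation. Fractionating the pool adds depth, but at a disproportionate cost in instrument time.

Support for these settings is largely confined to bacterial extracts on one instrument, so a preliminary injection should establish completeness for the muscle cells. Compression is assessed separately, using one proteome labeled in known ratios mixed into a second labeled uniformly.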